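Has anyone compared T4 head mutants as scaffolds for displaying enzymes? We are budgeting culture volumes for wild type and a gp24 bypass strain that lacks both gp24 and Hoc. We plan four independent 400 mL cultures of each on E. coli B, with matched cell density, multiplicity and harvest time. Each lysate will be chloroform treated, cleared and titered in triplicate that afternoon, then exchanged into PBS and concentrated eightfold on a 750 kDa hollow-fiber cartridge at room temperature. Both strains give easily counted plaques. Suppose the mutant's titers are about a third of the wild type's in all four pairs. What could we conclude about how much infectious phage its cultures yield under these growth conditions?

Start with where the phage are at harvest. Some are free in the broth, and some are still inside cells, especially since T4 delays lysis when superinfected. Chloroform should release most of that second pool in both strains. T4 has no lipid envelope, so an altered head gives us little reason to expect selective killing at this step.

Next comes clearing, where particles stuck to debris end up in the pellet. Attachment to receptors depends on the tail fibers, which these mutations leave alone. Losing Hoc changes the head surface and might encourage clumping, but that is more of a concern in very low salt than in ordinary broth. Titering the same afternoon also leaves little time for decay.

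The hollow-fiber step looks more threatening. A capsid with substitute vertices might tolerate pumping or buffer exchange poorly, and particles could stick to the membrane. But notice when you take the sample. The titered aliquot never enters the cartridge, so nothing lost there can affect your comparison.

That aliquot then goes onto a lawn. Could you be overlooking tiny mutant plaques? Both strains are easily counted, so that is unlikely. Some mutant particles might never start a plaque, but you asked about infectious phage, and plaque-forming units on this host are the appropriate measure.

Finally, the counts become a ratio. The triplicates only tell you about assay precision, but four independent, matched pairs showing the same threefold gap are hard to blame on pipetting or one poor flask.

I would conclude, with good confidence, that the mutant yields about a third as much infectious phage per milliliter of cleared lysate under these conditions and at this harvest time. That does not identify the responsible mutation, establish a smaller burst size or measure recovery after concentration. Budget about 1.2 liters of mutant culture, as three of the same flasks, to match the infectious phage harvested from 400 mL of wild type.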